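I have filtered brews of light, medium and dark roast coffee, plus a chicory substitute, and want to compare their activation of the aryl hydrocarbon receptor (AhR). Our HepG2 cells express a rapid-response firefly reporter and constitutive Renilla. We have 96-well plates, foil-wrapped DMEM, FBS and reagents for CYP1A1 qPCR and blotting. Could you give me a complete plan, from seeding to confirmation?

The most important decision is to keep DMEM out of the exposure. Despite the foil, it can drive the reporter a few hundred times higher than PBS does, possibly through tryptophan products. Adding 10% FBS may remove a third of that signal one day and almost all of it another. You would be dividing your coffee responses by a large, shifting baseline.

1. Seed the cells in normal medium one day ahead.
2. Dilute the brews in warm calcium- and magnesium-free PBS. Begin at 10% by volume and run a pilot series to find non-toxic doses below saturation.
3. Give every treatment the same solvents, such as 10% water and 0.1% DMSO, counting the brew as water.
4. Assign at least three wells each to vehicle, brews and a known agonist. Duplicate that layout with the antagonist CH-223191 at 10 µM.
5. Aspirate the medium, rinse gently with PBS and add 100 µL of treatment per well.
6. Incubate for four hours at 37°C. Look for detachment, since cells loosen without calcium, then aspirate carefully, lyse and read.
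7. Calculate fold induction as the well's firefly/Renilla ratio divided by the mean vehicle ratio in the same fluid. Antagonist suppression supports AhR dependence, although partial suppression does not rule it out.
8. Over several days, compare vehicle in PBS, pure adult human serum and your usual medium, with and without antagonist. A usable baseline is low, stable and barely reduced by the antagonist.
9. Repeat the main comparisons in pure adult human serum. The leading brew in PBS may fall behind there, so state the fluid with every result.
10. Confirm hits by CYP1A1 mRNA in either fluid. Use serum for blots and longer exposures, because PBS lacks nutrients and the protein may be undetectable.

Support for this approach comes from carcinoma lines with little replication. It may not separate similar roasts, and it cannot tell you what happens in coffee drinkers.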